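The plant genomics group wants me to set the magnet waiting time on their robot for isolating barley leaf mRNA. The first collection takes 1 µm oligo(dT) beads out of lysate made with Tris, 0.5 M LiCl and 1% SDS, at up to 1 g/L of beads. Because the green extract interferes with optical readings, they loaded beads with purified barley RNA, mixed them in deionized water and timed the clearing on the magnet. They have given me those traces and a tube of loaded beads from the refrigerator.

These beads were carrying RNA when they went into water, and that makes me doubt the clearing times. Such beads can clump to around 3 µm within minutes at modest concentrations, and to about twice that when concentrated, even with vigorous mixing. In high-salt SDS buffer they remain close to 1.1 µm. Thinking only about charge screening would give me the reverse order. Since clumps reach a magnet sooner, a wait based on water could have the robot aspirating single beads along with their mRNA.

1. I will make the timing suspension in the actual lysis buffer, starting at 1 g/L, where any clumping will be fastest. This is the essential change.
2. I will calibrate our probe by warming water, using P/V = ρ·cp·ΔT/Δt, with density ρ and specific heat capacity cp. A rise of about 0.7 K per minute corresponds to 50 kW/m³.
3. I will sonicate before each run, especially as these beads were refrigerated. One minute at about 50 kW/m³ suits 0.4 L, so I must verify dispersion at my smaller volume.
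4. I will size the stirred suspension immediately and every five minutes, and look for single beads under the microscope.
5. I will time collection in the robot's own plate at its working volume. I will keep sizing the stock and redisperse if it drifts, because clumping lowers turbidity even before any beads are removed.
6. I will check binding capacity and RNA integrity after sonication. I cannot assume that bound transcripts survive intact.
7. I will repeat the timing in real leaf lysate, counting leftover beads microscopically to avoid the color problem. Washes and elution get their own timings, since dilute buffers may resemble water.

My size expectations rest on one bead type with purified RNA, so barley extract could differ. I will program a wait long enough to collect single beads and lengthen it if the lysate requires more.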